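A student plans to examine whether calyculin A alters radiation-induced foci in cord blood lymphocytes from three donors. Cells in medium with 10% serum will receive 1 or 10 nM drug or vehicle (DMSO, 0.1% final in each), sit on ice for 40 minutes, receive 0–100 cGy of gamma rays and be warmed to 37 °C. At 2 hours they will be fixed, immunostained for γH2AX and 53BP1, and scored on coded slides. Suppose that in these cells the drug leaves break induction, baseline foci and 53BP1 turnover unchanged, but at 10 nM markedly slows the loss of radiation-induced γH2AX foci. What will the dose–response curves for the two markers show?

Let's follow the cells through and ask what else each step does. DMSO scavenges hydroxyl radicals, and 0.1% is about 14 mM, so we might lose a little radiation damage. Substantial protection in cells generally needs much more, however, and every arm gets the same amount. Serum and ice are also shared. They may slow drug entry, but the cold holds back repair too, and we then have two warm hours for the drug to act.

Calyculin A itself inhibits PP1 and PP2A broadly, so could it condense chromatin and make foci hard to count after fixation? Premature condensation is usually induced with roughly 50 nM or more in cycling cells. We have at most 10 nM in largely resting lymphocytes, which respond poorly, so this is unlikely to hide a marked effect. With at most roughly 10–15 foci per nucleus at 100 cGy, counting should remain practical.

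By two hours, vehicle cells will have lost some foci, giving slower loss time to show. We therefore expect both markers to rise approximately linearly with dose. For γH2AX, the 10 nM curve will share the vehicle intercept but climb more steeply, while the 53BP1 curves will overlap across treatments. The 1 nM γH2AX curve isn't fixed by our assumptions, but probably lies near vehicle. The extra γH2AX foci would reflect a persisting mark and would not by themselves show more unrepaired breaks.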